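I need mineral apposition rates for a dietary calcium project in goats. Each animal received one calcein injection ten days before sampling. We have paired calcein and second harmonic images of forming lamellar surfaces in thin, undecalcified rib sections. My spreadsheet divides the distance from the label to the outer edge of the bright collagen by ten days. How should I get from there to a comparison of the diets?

First relocate your endpoint by mapping calcium on the sections you imaged and registering the maps through osteocyte lacunae. The bright border is probably deep osteoid, which is unmineralized and fibril-poor yet can outshine mature bone, possibly because mineral attenuates the signal. Including a band around 8 µm wide would add nearly 1 µm per day. Its width varies, it is sometimes absent, and supporting evidence is limited, so check each surface instead of subtracting a constant. Measure from calcein to the mapped mineral front, divide by ten days, and compare diets using each goat's mean.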